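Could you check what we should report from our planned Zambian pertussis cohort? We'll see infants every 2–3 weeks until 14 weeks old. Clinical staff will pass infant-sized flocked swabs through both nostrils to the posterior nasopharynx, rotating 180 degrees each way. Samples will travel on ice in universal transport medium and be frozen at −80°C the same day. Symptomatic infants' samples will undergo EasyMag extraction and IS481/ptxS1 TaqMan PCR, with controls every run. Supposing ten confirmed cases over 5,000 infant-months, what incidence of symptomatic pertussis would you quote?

If your estimate proved wrong despite perfect run controls, I would look first at what happened before the sample reached the tube. A swab that missed the mucosa would give a negative result while the PCR controls behaved normally. To halve the estimate, though, collection would have to miss half of the true cases. You have clinical staff using appropriately sized flocked swabs, reaching the posterior nasopharynx through both nostrils and rotating them. That samples the site where the organism lives, and young infants with pertussis usually carry high loads. An occasional miss is possible, but losses on that scale are unlikely. A human target such as RNase P would document that material was collected, if it isn't already among your controls.

Working further back, an illness could begin and become undetectable between visits. However, pertussis usually causes weeks of symptoms, and PCR is most sensitive during roughly the first three weeks of cough, so your schedule should catch most episodes. Cold transport and same-day freezing preserve the DNA well. The few infants who might become very ill between visits are worth tracing through hospital records and follow-up of missed appointments, but nothing here justifies a numerical correction.

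I would quote 2.0 cases of PCR-confirmed symptomatic pertussis per 1,000 infant-months, with an exact Poisson 95% confidence interval of about 1.0 to 3.7. That is equivalent to 24 per 1,000 infant-years of observation, although the monthly figure is clearer because it applies only to infants up to 14 weeks old. State the symptom criteria and PCR case definition alongside it. The uncertainty from having only ten cases is likely to be considerably larger than any loss from swabbing.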